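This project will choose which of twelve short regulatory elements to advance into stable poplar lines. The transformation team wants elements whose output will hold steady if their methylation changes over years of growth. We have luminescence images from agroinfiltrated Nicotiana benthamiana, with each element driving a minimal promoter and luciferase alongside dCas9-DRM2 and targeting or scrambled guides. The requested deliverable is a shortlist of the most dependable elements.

Shortlisting will wait for targeted demethylation data. Ranking by the smallest DRM2 response could favor sensitive elements that the leaf had already methylated.

Each element will therefore be retested with dCas9-TET1, dead TET1 and dCas9 alone, using separate central, terminal and scrambled guides. Dead DRM2 will accompany a repeat of the existing assay. The minimal promoter alone and a known methylation-independent element will serve as negative controls.

For each guide, we will compute within leaves log R = log(targeting/scrambled, active enzyme) − log(targeting/scrambled, dead enzyme), then test it against zero across plants. With TET1, negative values indicate support by methylation and positive values indicate repression. DRM2 signs are reversed. Shifts shared by inactive proteins will be flagged as binding effects.

One reproducibly responsive guide will exclude an element, since editing appears local. Advancement requires steady output despite a methylation change confirmed by bisulfite sequencing. Other nulls will be labeled unresolved. Sequencing will also test host methylation, for which evidence remains slight. Saturated elements will undergo methylation gain in Saccharomyces cerevisiae, although a yeast negative alone will not qualify them.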